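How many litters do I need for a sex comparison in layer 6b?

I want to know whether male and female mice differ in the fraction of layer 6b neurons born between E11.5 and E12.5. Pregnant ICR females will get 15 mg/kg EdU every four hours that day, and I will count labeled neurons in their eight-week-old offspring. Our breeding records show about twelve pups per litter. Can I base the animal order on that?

Best answer: Change the schedule before ordering. At that stage, expect four-hourly injections to cost nearly every pup through stillbirth or abandonment, although a day earlier over half survive. Give four intraperitoneal injections of 15 mg/kg, six hours apart. This allows rearing and labels roughly five times as many subplate neurons as one pulse. Survival on this schedule has not been quantified, so follow pilot litters through nursing, then check their labeling. Divide the adults you need by the pilot's survivors per treated dam, allowing enough independent litters for your comparison.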